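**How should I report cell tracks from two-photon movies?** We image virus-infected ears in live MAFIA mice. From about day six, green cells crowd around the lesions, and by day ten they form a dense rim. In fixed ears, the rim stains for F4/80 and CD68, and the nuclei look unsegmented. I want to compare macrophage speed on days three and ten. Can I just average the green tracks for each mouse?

First establish whether you are tracking the same cell type on both days. The Csf1r reporter can also label Ly6C+Ly6G+ cells in infected skin. These can be F4/80+, CD68+ and mononuclear-looking, although they are unlikely to derive from monocytes. They can also overtake monocytes after the first week, so an apparent change in macrophage speed might reflect a change in which cells are green.

Take matched ears on both days and stain digests for Ly6C and Ly6G, using 1A8 because Gr-1 antibody detects both. Gate CD11b+ singlets, exclude CD19, CD90 and NK1.1, separate the subsets and determine how much of the GFP+ population each supplies. Also stain sections for Ly6G, since a whole-ear digest cannot tell you what occupies the rim.

For evidence on origin, check whether the Ly6G+ cells lack signal in separate CX3CR1-GFP mice. Two GFP reporters in one animal would be indistinguishable.

If Ly6G+ cells are rare in the imaged regions on both days, average as planned. Otherwise, report "Csf1r-GFP+ cell speed" alongside the composition at each time.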